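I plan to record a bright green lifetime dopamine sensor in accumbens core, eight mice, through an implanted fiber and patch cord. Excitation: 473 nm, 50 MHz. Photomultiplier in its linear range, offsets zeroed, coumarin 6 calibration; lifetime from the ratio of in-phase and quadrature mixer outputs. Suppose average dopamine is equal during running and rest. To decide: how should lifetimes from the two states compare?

The signal begins as photons from bound and unbound sensor, whose proportions set the phase delay. Equal dopamine should give essentially equal proportions, unless its fluctuations differ greatly between states.

On the way out, some photons are absorbed by haemoglobin or lost through movement and cord bending, and running changes both losses. However, neither selects photons by how long the fluorophore stayed excited. With a linear photomultiplier and zeroed offsets, both mixer outputs scale together, so the loss cancels in their ratio. Bending can slightly alter transit time, but a 10 ps shift requires the equivalent of about 2 mm of extra glass, and a sustained change much beyond that is unlikely in a secured cord.

Fiber and cord autofluorescence joins the signal without passing through blood, so its share can change. As a rough estimate, a 3% background and a 5% drop in sensor light shift that share by 0.15 percentage points. With lifetimes 2 ns apart, the error is about 3 ps, far below substantial dopamine responses of tens to hundreds of picoseconds. Fixed instrument delay is removed by the coumarin calibration and is common to both states.

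Lifetimes should therefore be essentially the same during running and rest, even if intensity visibly changes.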